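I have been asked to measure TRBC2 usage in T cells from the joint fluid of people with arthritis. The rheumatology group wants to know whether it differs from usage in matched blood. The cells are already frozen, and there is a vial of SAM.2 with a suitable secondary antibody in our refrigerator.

SAM.2 might leave dim positives uncounted, and rescaling to single positives would not recover them. Reports vary, so I will first co-stain healthy cells for TRBC1 and TRBC2, gating live CD3+TCRγδ− singlets. I want two distinct clusters with at most about 3% double negatives. Otherwise, I will try JX1.1. With a validated pair, I will report TRBC2+ cells over all αβ cells. Counting TRBC1-negative cells is only a fallback for healthy samples with two clean peaks. My patients could have receptor loss or spurious dim subsets, even without cancer.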